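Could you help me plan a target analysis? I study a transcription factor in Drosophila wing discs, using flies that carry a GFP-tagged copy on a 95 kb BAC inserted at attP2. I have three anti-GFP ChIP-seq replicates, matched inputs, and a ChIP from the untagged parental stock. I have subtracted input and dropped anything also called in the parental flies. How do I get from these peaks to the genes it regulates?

Your parental stock lacks the BAC, whose extra reads align to its native locus. Suspect peaks can fill that whole interval despite both controls, potentially making up a quarter of a short list. Look up the clone's full source coordinates and set aside every peak inside, even those in all three replicates. Learn the motif from the remainder. Restore a peak only on independent evidence, such as a strong match near its summit that random windows there rarely contain. Then assign genes, and report the exclusions as unresolved, since some may be real.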